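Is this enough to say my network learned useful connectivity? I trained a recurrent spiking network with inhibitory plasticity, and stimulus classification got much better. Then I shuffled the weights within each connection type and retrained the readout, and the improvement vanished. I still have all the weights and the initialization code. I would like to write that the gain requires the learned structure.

Not yet. Shuffling can deprive highly driven neurons of the inhibition they need, so you may simply have broken the network. Stronger inhibition alone sometimes delivers almost all the improvement.

Rerun your initialization code and multiply the inhibitory weights by g_trained/g_initial, where g is the ratio of mean inhibitory to mean excitatory charge per spike. Keep plasticity disabled, confirm that activity resembles your trained network's, and train a new readout. If held-out accuracy catches up, balance suffices for this task. If it consistently falls short across seeds, you have support for your claim.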